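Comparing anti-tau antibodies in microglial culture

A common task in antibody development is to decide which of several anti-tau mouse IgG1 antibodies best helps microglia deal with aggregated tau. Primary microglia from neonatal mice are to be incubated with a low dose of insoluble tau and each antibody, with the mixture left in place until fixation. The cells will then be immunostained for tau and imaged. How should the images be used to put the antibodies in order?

Rank the antibodies by how far they lower cellular tau staining. The cells take in and degrade tau throughout the incubation, so the stain records entry minus loss. In this system, active antibodies reduce staining to roughly one-third to two-thirds of control.

It is tempting to read a bright cell as one that has taken up more tau. However, preventing an antibody from engaging Fcγ receptors can raise staining to about twice that of cells given tau without anti-tau antibody. A score that rewards brightness would then place a disabled antibody above its active parent. The lowering holds for several mouse IgG1 antibodies, while the doubling and the dependence on receptors are established for one. The receptors probably act by speeding lysosomal degradation, although altered entry or surface sticking remains possible.

A workable procedure is as follows.

1. Premix about 6 ng/ml tau in serum-free medium with 10 µg/ml of each candidate, or a matched isotype control, for 30–45 minutes at 37°C.
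2. Prepare parallel wells for receptor blockade. Apply about 3 µg/ml anti-CD16/CD32 1.5 hours before the complexes, and include it again with them.
3. Add the complexes and incubate to your usual endpoint.
4. Wash, fix and permeabilise the cells. Detect tau with a non-mouse antibody against an epitope distant from those of the candidates, and measure stained spot area per viable cell.
5. Before ranking, compare blocked and unblocked wells. If blockade brightens the cells, rewarding brightness will misrank receptor-dependent activity. If it dims them, brightness is a reasonable readout of that activity.
6. Within each cell preparation, calculate percentage lowering as 100 × (1 − candidate signal ÷ isotype signal).

Call the result net lowering of cellular tau staining, since an antibody that blocks entry would also score well. By default, give first place to the antibody with the greatest lowering.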